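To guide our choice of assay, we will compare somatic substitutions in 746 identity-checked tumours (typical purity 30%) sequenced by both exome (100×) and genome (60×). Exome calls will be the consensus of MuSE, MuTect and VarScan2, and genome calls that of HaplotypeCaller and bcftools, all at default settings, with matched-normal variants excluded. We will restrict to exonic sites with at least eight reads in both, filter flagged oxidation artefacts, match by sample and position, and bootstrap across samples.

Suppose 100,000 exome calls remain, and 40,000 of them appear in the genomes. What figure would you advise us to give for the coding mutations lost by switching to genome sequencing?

The arithmetic gives 60% missing, but I need to follow a mutation through to see where it disappears. At 30% purity, a clonal heterozygous mutation in a diploid region is present in about 15% of the DNA. That gives roughly 15 supporting reads in the exome and nine in the genome. At 60×, fewer than about 1% of such sites would have under three supporting reads, so the evidence usually survives sequencing. Subclonal mutations and sites near the eight-read floor will fare worse.

Then I reach the callers. MuSE, MuTect and VarScan2 have somatic models that accommodate low allele fractions. HaplotypeCaller and bcftools at default settings are diploid germline callers, choosing among fractions near 0%, 50% and 100%. Nine alternate reads out of 60 is near the range where their calls become unreliable, and with five or six they will often choose homozygous reference. Requiring both to agree loses more, and subtracting normal variants afterwards restores nothing. Could that explain much of a 60% gap? I think it easily could, because typical clonal mutations sit near this boundary and most subclonal ones fall below it.

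I also wonder about false exome calls, which would be counted as genome losses. After consensus calling and oxidation filtering, however, they are unlikely to approach 60,000. The caller mismatch is the larger concern, and bootstrapping will only put a narrow interval around its bias.

I would give no figure for the loss from switching assays on these data. The 60% describes exome calls missed by this particular genome pipeline and probably greatly overstates the loss from sequencing itself. I would rerun both datasets through the same paired somatic callers, inspect genome reads at the missing sites, and downsample the exomes to 60× to isolate depth. I would then report the remaining loss by allele fraction, alongside the mutations found only in the genomes.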